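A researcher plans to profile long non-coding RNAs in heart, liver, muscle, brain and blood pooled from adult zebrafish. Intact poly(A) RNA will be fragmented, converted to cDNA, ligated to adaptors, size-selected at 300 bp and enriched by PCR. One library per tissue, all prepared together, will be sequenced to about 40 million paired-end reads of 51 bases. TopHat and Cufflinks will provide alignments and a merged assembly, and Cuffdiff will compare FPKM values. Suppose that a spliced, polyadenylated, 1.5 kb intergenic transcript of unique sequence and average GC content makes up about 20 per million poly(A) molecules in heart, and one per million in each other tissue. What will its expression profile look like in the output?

Read sampling is the first thing to size up. If the average poly(A) molecule is roughly 2 kb, a 1.5 kb transcript at 20 per million contributes about 15 fragments per million. Taking 40 million pairs, that gives roughly 600 fragments in heart and 30 in each other tissue, or half that if the figure counts individual reads. Counting noise is then around 5% in heart and 20–25% elsewhere, far too little to hide a twentyfold difference or make the other tissues read zero.

Next comes what the preparation does to this molecule. Oligo(dT) captures it through its tail, and intact RNA limits 3′ bias. Fragmentation precedes the 300 bp selection, so a 1.5 kb transcript supplies plenty of eligible pieces. Priming, ligation and PCR have sequence preferences, but its GC content is ordinary, and the same sequence meets the same biases in libraries prepared together, so they largely cancel. Any index misassignment, typically around a percent or less, would add only a few fragments.

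The software could distort things if reads mapped ambiguously or the transcript were assembled only where it is abundant. Unique intergenic sequence suits 51-base pairs, heart provides roughly fortyfold coverage for assembly, and the merged model lets Cuffdiff count it in every tissue. Composition matters somewhat more, since short, abundant globin messages in blood, for example, can shift FPKM scaling. That might move an individual ratio by twofold or so, but would not erase the pattern.

You should see a clearly heart-enriched transcript, at roughly 10 FPKM in heart and roughly 0.5 in each of the others, with ratios scattered around twentyfold. That reflects its real distribution. A cutoff of 1 FPKM could label it heart-specific despite real low expression elsewhere, and Cuffdiff's significance calls will be weak evidence with one library per tissue, but the profile itself should be faithful.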